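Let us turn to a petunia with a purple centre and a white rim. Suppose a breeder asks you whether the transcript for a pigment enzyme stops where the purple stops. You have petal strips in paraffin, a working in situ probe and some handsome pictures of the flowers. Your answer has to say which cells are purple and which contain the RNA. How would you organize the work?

Your first move is to cut one section, leave the paraffin on, and look at it unstained in brightfield. You may object that the alcohols must have extracted a soluble pigment. But snapdragon petals can keep their magenta and yellow all the way into wax, losing them only during dewaxing and the steps that follow. That is a qualitative observation in another species, which is why you test your petunia.

If the purple is there, in the epidermis, with a clear rim beside it, photograph every section before it touches the dewaxing solvent. Hold exposure and white balance constant, and check the pictures. Then hybridize, with a sense control, and photograph the same fields. Overlay them by their veins, mark the two edges separately, and count the cells between them in several flowers. Check fresh tissue before trusting a gap of a few cells.

Why bother? Those handsome flower pictures show curved surfaces that match poorly to shrunken slices. They are your fallback if the trial section is blank or smeared.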